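To find which layer of an artificial network most resembles a brain region, researchers score each layer against responses to sounds. The winner can hold across listeners, yet change when a score that reweights features is replaced by one that doesn't. In general, more data cannot uncover uncertainty arising from a method that all the data share.

**Exercise**

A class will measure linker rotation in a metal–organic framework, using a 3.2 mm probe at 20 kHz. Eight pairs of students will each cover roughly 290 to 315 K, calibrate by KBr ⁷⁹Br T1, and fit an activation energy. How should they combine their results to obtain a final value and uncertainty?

**Solution**

The pairs are the listeners, and T1 thermometry is the shared score. A standard error across pairs would omit any fault in the temperature scale.

In a smaller, faster probe near room temperature, KBr's T1 and shift can disagree by about 10 K. T1 can overstate a span by half despite matching the set points, which would depress every pair's barrier. The cause is unknown and evidence across labs is mixed, so treat this as something to test here.

Before pooling, measure T1, the bromine shift and sealed neat methanol at three set points, using the class's spinning rate and flows. If a second method supports methanol's span within 1–2 K, refit everything on that scale and then average. If no two agree, report the class mean on each scale.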